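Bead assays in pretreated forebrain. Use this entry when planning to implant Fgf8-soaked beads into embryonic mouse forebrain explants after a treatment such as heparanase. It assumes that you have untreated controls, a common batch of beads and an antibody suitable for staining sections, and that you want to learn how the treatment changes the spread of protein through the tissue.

1. Set up separate explants for one, two and four hours, with controls alongside each. One endpoint misleads, because after heparanase the gradient is stronger than control at one hour, weaker at two and scarcely detectable at four.

2. Stain sections in a single run and keep one unsaturated exposure, so that bead intensities can be compared.

3. Measure each bead before masking it, using a narrow band at its outer edge with background subtracted. This is the essential step. Heparanase pretreatment roughly halves bead signal by four hours while control beads hold theirs, and a mask conceals the difference.

4. Compare beads between groups at every time. A gap beyond the variation between explants means unequal sources, however carefully you loaded them. Do this for other pretreatments too, as the heparanase timings may not carry over.

5. Where beads are depleted, record that and state that source and tissue effects cannot be disentangled. Good early samples do not change this.

6. Where beads match, go ahead and interpret gradient differences as effects of the tissue.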